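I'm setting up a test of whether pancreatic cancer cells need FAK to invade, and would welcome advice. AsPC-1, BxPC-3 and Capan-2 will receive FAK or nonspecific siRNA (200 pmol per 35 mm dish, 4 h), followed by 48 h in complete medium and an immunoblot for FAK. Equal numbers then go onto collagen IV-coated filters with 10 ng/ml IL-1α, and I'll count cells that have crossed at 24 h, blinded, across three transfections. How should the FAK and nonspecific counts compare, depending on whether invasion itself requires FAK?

Let's ride along with one cell. For four hours it takes up siRNA, then spends two days attached in complete medium while its FAK runs down. We lift it, count it and drop it onto collagen IV, where it settles, meets IL-1α and has a day to cross.

Could it die along the way and look like a failed invader? FAK carries survival signals, and the cell is most exposed while detached. But that lasts minutes, whereas anoikis generally takes hours, and these carcinoma cells are fairly resistant. Earlier losses drop out when we load equal live numbers. To fake a halving of invasion, about half the cells would have to die or never attach after loading. That is unlikely with a prompt transfer and hours to settle on matrix, and a parallel collagen IV well counted for live, attached cells at 24 hours would confirm it.

Is our cell still short of FAK when it crosses? We measure roughly two to three days after transfection, when silencing is normally still strong. It divides about once at most on the filter, so substantial recovery is unlikely if the 48-hour blot shows good depletion.

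So if invasion requires FAK, we expect clearly fewer crossed cells with FAK siRNA than with nonspecific siRNA in each dependent line, though not zero, because knockdown is incomplete. If FAK is dispensable, the counts should be about equal despite a convincing blot. We compare within each line, and the conclusion applies to invasion in the presence of IL-1α.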